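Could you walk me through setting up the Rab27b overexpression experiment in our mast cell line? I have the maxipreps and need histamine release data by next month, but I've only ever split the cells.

Assuming RBL-2H3 cells, I'd electroporate, practicing with a GFP/neo plasmid this week.

1. Pulse 5 million cells in 400 µl serum-free medium with 20 µg Rab27b or empty vector, starting around 250 V and 950 µF in a 4 mm cuvette. Transfer promptly to warm medium.
2. Check efficiency next day. At about 50% or below, enrich, because untransfected cells mask the effect. If both plasmids carry neomycin resistance, give both cultures 0.6 mg/ml G418 from 24 to 48 hours, doubling your cuvettes to cover losses. One day can be enough, but check in your GFP run. Otherwise, sort on cotransfected GFP or drug-select for two weeks.
3. Seed 24-well plates at 200,000 live cells per well with 0.5 µg/ml anti-DNP IgE overnight.
4. Wash into calcium-containing Tyrode's buffer and stimulate triplicates with 10 to 100 ng/ml DNP-BSA for 30 minutes at 37 °C, including unstimulated wells.
5. Measure supernatant and lysate histamine by ELISA to calculate percent release.

Confirm expression by western, run three independent transfections, and order the ELISA now.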